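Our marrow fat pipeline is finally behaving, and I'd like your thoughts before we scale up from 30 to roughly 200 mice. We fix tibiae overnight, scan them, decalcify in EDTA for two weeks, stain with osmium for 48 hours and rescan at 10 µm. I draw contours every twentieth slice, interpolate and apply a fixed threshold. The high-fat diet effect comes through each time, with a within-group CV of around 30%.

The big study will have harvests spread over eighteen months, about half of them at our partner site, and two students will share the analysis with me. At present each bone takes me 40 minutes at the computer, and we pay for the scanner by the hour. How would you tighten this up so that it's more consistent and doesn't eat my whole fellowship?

I'd keep the chemistry as it is, automate the contouring and guard against drift. A 30% CV is ordinary for marrow fat, so nothing needs repairing.

1. Balance the groups within every site, harvest and staining batch, and include batch and site in the analysis. Confounding is the one thing you can't fix later.
2. Have the partner site only harvest and fix. Match age, harvest time, fasting and fixation (say, 24 hours in buffered formalin), then ship cold in PBS, never ethanol. Stain centrally at a short, consistent interval after harvest, and try a practice shipment first.
3. Script the analysis, since 200 bones currently means over 130 hours. Segment the cavity on the first scan, register it to the osmium scan and define regions from landmarks, using 3D Slicer or your scanner's software. Decalcified bones can bend, so register each end separately and inspect every overlay. Validate against your existing 30, aiming for five to ten minutes each. If registration is troublesome, count thresholded osmium within fixed slabs, excluding fat outside the bone.
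4. Scan several bones per holder, and try 20 µm on ten you've already measured. If the results agree, you'll save considerable scanner time, but keep 10 µm proximally if sparse adipocytes disappear. Keep the first scan too, since it supplies your marrow volume.
5. Lock the scan settings and threshold in calibrated units, and run a phantom each session to catch tube ageing or servicing changes. Add a spare age-matched tibia to each staining batch, and confirm decalcification before staining.
6. Train both students on the same ten bones, aiming for an intraclass correlation above 0.9 with no consistent offset. Assign coded bones randomly and double-read 10% throughout.

Analyse each batch as it arrives so that problems surface early, and bank the other tibia for histology in case a stain fails. Very long storage or flying may split the proximal cortex and let marrow out, though neither cause is proven, so skim the osmium slices before contouring and omit split bones from proximal and total results. Strip the soft tissue thoroughly as well, because adherent fat stains brightly and creates manual editing.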